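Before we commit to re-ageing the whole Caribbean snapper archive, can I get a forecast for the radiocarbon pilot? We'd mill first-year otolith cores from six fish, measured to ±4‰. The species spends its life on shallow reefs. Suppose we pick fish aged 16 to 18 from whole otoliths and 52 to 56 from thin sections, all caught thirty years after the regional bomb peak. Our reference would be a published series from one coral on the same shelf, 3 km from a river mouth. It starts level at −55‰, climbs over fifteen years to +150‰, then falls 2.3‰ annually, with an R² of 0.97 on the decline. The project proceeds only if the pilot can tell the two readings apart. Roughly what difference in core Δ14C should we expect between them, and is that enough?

The two readings imply very different birth years. Fish aged 16 to 18, caught thirty years after the peak, formed their cores 12 to 14 years after it. A decline of 2.3‰ annually from +150‰ puts those cores at about +118 to +122‰. Fish aged 52 to 56 formed their cores 22 to 26 years before the peak. Since the rise took fifteen years, they predate its onset by 7 to 11 years and should read about −55‰.

Greater age first raises core Δ14C, as birth approaches the peak, and then lowers it, so two very different ages can give the same value. Assuming a roughly linear rise, the match to +120‰ would be a fish about 32 years old. The section ages lie two decades beyond that, and an error of several years would still leave them on the plateau. A plateau value gives only a minimum age, here about 45 years, so it could not confirm 54 rather than 50. The pilot, however, only has to separate the two readings.

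River water could shift the coral relative to the reefs where the fish grew, and a high R² says nothing about such an offset. But the plateau and peak are typical of Caribbean surface water, and even an assumed mismatch of 20 to 30‰ would leave the predictions far apart. Deep, radiocarbon-poor water could make a young fish look old, but this species stays on shallow reefs, and otolith carbon comes mostly from the surrounding water.

Milling too little gives a poor measurement, while milling too widely adds later carbonate. The stated ±4‰ settles the former. For the latter, even an assumed 10% contamination at the peak value would move an old core only to about −35‰, and the layers immediately around such a core would themselves predate the rise.

The expected difference is about 175‰, with cores near +120‰ if the whole-otolith ages are right and near −55‰ if the section ages are right. That is over forty times the measurement uncertainty, so six fish are enough with high confidence, and the pilot should go ahead as designed.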